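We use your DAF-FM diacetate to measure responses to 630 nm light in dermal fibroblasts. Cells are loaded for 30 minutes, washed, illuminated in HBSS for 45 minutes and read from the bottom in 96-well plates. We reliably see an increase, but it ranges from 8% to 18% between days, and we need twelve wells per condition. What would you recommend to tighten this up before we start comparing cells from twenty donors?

I'd first add 100 µM L-arginine to the HBSS, from loading onward, and check that it contains calcium, magnesium and glucose. Plain HBSS leaves NO synthase dependent on internal arginine stores, which can vary with feeding and donor. Add 10 to 20 mM HEPES if you illuminate in room air.

Next, allow 20 to 30 minutes after washing for de-esterification, then read every well before and after illumination. Dividing by each well's own baseline, after blank subtraction, removes much of the variation in loading and cell number. Use single-use dye aliquots, fixed gain and multipoint reads, and standardize confluence, passage and time since feeding.

Scatter shielded shams across the same plate, fill the perimeter with buffer, and check irradiance and well temperature after the lamp has warmed up.

Before starting the donors, compare the old and revised protocols on one line over three days, including 1 mM L-NAME, an NO donor and illuminated cell-free DAF-FM free acid. If L-NAME leaves the response intact, arginine is unlikely to help, and I'd check whether the scavenger cPTIO removes it. The buffer's fuel can also affect the light response, though that's uncertain in fibroblasts, so try 8 mM sodium pyruvate with its own shams, then keep one recipe for all donors.

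A range of 8% to 18% is respectable for this dye, so some spread will remain. Six wells on each of three days will tell you more than twelve on one. Randomize donors across days and include a reference line on every plate.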